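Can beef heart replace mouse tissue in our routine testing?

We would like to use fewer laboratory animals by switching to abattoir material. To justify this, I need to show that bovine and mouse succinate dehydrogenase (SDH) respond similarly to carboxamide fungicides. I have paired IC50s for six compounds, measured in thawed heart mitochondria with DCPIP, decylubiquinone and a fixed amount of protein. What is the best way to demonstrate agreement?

Best answer: First repeat the titrations without decylubiquinone, following succinate-driven cytochrome c reduction at 550 nm with cyanide present. Supplied quinone competes with carboxamides to an extent that may vary by species, so it could create or conceal agreement. Equalize starting SDH activity rather than protein, since activity influences IC50. Check every compound in both tissues with glycerol-3-phosphate:cytochrome c reductase, which also relies on endogenous quinone and complex III but avoids SDH. Where that route is far less sensitive, compare the bovine-to-mouse succinate IC50 ratios and their confidence intervals against limits chosen beforehand.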